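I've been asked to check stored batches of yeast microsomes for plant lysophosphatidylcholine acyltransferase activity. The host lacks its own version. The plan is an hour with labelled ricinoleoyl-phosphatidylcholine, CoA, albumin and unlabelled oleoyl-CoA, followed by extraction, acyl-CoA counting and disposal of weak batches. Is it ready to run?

Background from the host's enzyme is the obvious worry, but this strain has none.

What bothers me is leaving a product in an active mixture, where it can turn into something else before I look. Peptide particles carrying RNA can change even in the refrigerator, losing toxicity, probably as free peptide gets bound up. My agent of change would be yeast thioesterases, and I'd condemn good batches.

Without albumin, they hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA. Albumin guards only the latter, and nearly all my product will be free acid despite the unlabelled trap.

So I'll revise the plan. I'll separate the chloroform phase by thin-layer chromatography and judge batches on free acid plus acyl-CoA, less empty-vector counts. Each also gets a tube with excess dithionitrobenzoic acid to mop up CoA, which should leave only traces unless a phospholipase is releasing the label.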